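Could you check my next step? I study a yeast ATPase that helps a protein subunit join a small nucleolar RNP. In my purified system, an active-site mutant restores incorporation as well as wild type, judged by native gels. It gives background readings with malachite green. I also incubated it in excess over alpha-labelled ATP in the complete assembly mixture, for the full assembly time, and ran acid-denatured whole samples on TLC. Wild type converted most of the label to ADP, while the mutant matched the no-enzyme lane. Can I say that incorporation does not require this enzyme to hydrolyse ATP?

Yes, that is the right reading. Rescue can mislead when a mutant has been called inactive solely from phosphate release or autophosphorylation, because it might split one ATP and hold on to the products. Your TLC experiment would have caught that. The enzyme was in excess, its partners were present, and the acid freed any bound nucleotide. Wild type gave a clear signal, and the mutant made no detectable ADP during the time in which it supports assembly.

Go ahead with the ordinary rescue analysis. Run wild type, mutant and a reaction without the ATPase side by side, using matched protein concentrations and independent preparations. For each lane, calculate complete RNP divided by the sum of complete and incomplete RNP. Include early time points so that a shared plateau does not hide a difference in rate, and plot the replicates with their spread.

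Then report that ATP hydrolysis by this enzyme is dispensable for incorporation under your conditions, and show the TLC beside the gel. Keep the sentence about hydrolysis, since you have not tested whether nucleotide binding matters.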